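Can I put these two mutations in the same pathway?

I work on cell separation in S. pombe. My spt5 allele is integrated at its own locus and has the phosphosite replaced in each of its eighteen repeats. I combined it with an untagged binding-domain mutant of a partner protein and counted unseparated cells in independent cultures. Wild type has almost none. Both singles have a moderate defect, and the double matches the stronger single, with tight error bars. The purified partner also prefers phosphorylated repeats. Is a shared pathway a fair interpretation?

Compare your allele's repeat count with the native count first. Fission yeast Spt5 normally has eighteen repeats and yours has eighteen, so you can read this as an ordinary double mutant.

The count matters because substitutions throughout an array are often built on a shortened scaffold. Shortening adds a mutation that can produce strong synergy between members of one pathway, even when the scaffold alone looks normal. Someone with that kind of allele would have to rebuild it before assigning pathways. You have removed no repeats, so you need no additional length controls.

Carry on with the standard comparison. With negligible background and single-mutant frequencies a and b, independent effects predict a + b − ab, while epistasis predicts roughly the larger of a and b. Show both expectations beside your double mutant, with uncertainty across cultures so that readers can see how well they are distinguished. Your result fits epistasis, and the binding preference points the same way. It is fair to write that the data support a shared pathway.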